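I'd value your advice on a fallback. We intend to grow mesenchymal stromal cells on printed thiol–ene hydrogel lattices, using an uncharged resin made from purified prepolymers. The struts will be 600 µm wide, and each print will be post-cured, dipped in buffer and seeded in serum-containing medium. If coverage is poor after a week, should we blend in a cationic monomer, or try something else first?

Your cells will meet a freshly made object that has only had its outside washed. Such objects can go on releasing unreacted material, so poor performance may say little about the material you designed. An additive can then appear indispensable just because it counteracts the contamination.

Cast thiol–acrylate gels seem to behave this way with glioblastoma cells. After a brief rinse, neutral gels can be nearly bare while highly cationic ones are well covered, probably because charge makes up for leaching residues. Dialysis and disinfection can remove that difference. I can't promise the same for your lattices, but if it applies, you would be changing the resin to solve a washing problem.

I would first dialyze finished prints against a large volume of water for several days, changing it every day. Compare them with dipped prints, in both the neutral resin and a cationic blend, with identical disinfection and a common seeding day. Count after a few hours and on days 3 and 7. Don't assume that overnight is enough: lengthen the dialysis until neutral counts level off, and recheck stiffness and swelling. If the neutral lattices recover, keep your resin. If they stay sparse after extended dialysis, you have a good reason to add charge or an adhesive peptide.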